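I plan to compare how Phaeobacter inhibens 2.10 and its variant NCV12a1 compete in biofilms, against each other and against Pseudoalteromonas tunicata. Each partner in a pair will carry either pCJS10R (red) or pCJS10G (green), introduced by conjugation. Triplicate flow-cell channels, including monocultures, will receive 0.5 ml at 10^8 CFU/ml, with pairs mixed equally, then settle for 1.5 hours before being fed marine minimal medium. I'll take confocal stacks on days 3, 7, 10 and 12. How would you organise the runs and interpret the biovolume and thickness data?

Confocal imaging assigns each fluorescent voxel to a strain by colour, so each stack tells you how much space each partner occupies and where it sits. Making that label costs the cell something, which could matter if only one competitor paid. Here both carry versions of the same plasmid, so the burden is largely shared, and the remaining red versus green difference is unlikely to overturn a clear competitive outcome. Assigning the colours both ways across runs will balance it out.

Include the three monocultures and all three pairings in each run, with your triplicate channels randomised across positions. Aim for three independent runs from fresh cultures, harvested at the same growth phase, and plate the inocula to confirm the starting ratios. Keep flow rate and temperature constant. At each time point, take five or more stacks per channel at predetermined positions away from the inlet and walls, with fixed imaging and thresholding rules for each colour.

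Calculate each strain's biovolume per unit area, its fraction of the total, and mean and maximum thickness. Average the stacks within each channel, since they are subsamples. Then analyse log biovolume, or the log ratio of partners, in a mixed model with pairing and day as fixed effects, and run and channel as random effects.

A rising share shows which partner is gaining, while comparison with its monoculture shows whether it is suppressed, unaffected or helped. Each partner in a mixture starts with half the cells, so half the monoculture biovolume early on need not mean inhibition. Thickness describes architecture, and a tall biofilm can still be sparse, so use depth profiles to identify overgrowth. If NCV12a1 consistently holds a larger share against P. tunicata than the parent does, it is the better competitor against that species under these conditions.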